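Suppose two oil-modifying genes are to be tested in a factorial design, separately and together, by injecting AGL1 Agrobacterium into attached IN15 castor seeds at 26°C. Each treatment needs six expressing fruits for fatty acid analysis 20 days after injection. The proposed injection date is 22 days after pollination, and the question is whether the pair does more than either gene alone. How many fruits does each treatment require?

A usable fruit must survive and express, so N injections yield N × s × e, where s is survival and e is the fraction of survivors expressing. Hence N = 6/(s × e). Injection at 20–30 days drives s nearly to zero within 20 days, making N impractical. At 40 days, s is half or slightly less. Assuming s = 0.4 and e = 0.6 gives 25. That covers only the endpoint, by which time an early trace fatty acid rise can vanish. So inject at about 40 days, allotting 25 fruits per treatment plus extras, and harvest 5, 10 and 20 days later beside matched empty-vector controls.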